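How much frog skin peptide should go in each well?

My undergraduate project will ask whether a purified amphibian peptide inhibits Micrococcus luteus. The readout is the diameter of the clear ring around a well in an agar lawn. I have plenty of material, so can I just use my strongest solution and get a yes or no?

Best answer: That cannot give you a trustworthy no. At least one cyclic peptide antibiotic clears agar at a low dose and gives nothing at tenfold more, for unknown reasons. That involves a different peptide and bacterium, so check yours.

Load 0.05, 0.5, 5, 50 and 100 µg from one stock in equal volumes, in triplicate, alongside solvent alone. If rings shrink with dose, test between the doses to find where activity starts and stops, and recheck blanks beside an active dilution. Answer no, for those conditions, only if all five doses fail.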